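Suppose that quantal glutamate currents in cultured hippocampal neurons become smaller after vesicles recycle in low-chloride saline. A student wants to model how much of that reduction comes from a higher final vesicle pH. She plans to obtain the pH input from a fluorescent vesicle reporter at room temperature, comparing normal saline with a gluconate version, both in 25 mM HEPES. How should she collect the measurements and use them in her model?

She should measure both pH recovery and currents in gluconate with 5 mM HEPES and in methanesulfonate with 25 mM, each against chloride at the same buffer concentration.

**1. Why would her original comparison mislead the model?**

Gluconate in 25 mM HEPES stops glutamatergic vesicles short of their resting pH, whereas normal chloride permits full recovery in that buffer. The difference looks like a chloride requirement, but it disappears with less HEPES or with methanesulfonate. Her model would be assigning to chloride a lasting pH deficit that low chloride alone does not create.

**2. How should she obtain the inputs?**

She should replace all the NaCl with an equal concentration of the substitute's sodium salt, leaving about 10 mM chloride at pH 7.3. Keeping her original pair gives five solutions: chloride and gluconate at both buffer levels, and methanesulfonate at 25 mM HEPES. She should switch shortly before recording, select glutamatergic boutons, normalise to the end of stimulation and fit the final fluorescence.

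For the rate, she should rapidly apply pH 5.25 saline, containing 45 mM MES instead of HEPES, just after the stimulus. This quenches surface reporter, and the decay of the protected signal gives acidification separately from endocytosis. An unstimulated quench serves as the control. The time constant is roughly 5 seconds in normal chloride and longer with either substitute. Should every replacement leave a plateau, she must examine retrieval and free calcium first.

**3. What belongs in the model?**

Slower acidification belongs there, with a normal final pH. If, as seems likely, chloride exit assists the glutamate loading that keeps protons being pumped, then slow acidification and small currents could both reflect impaired loading. She should model only the current reduction found in both recommended comparisons, and leave out the term for a chloride-dependent rise in final pH.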